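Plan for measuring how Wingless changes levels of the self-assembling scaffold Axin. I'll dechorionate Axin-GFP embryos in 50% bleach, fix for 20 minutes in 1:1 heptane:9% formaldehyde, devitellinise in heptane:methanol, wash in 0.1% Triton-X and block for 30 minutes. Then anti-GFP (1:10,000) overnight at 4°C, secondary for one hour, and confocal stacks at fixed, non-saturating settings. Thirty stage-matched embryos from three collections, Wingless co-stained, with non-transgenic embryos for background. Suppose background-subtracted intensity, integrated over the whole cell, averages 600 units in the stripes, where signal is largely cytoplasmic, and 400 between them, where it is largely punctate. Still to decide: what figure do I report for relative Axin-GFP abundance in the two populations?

The arithmetic gives me 600/400, or 1.5, but that is an abundance ratio only if a molecule of Axin-GFP yields the same signal in both populations. Here its physical state changes along with the very thing I'm comparing. In the stripes it is largely dispersed, while between them it is packed into self-assembled complexes, which I then crosslink with strong formaldehyde.

A primary antibody and then a secondary must get into those assemblies. They may label the surface and miss much of the interior, and closely packed tags leave little room for antibodies even where they do penetrate. Overnight incubation helps diffusion, but it doesn't open a crosslinked mesh. I would therefore expect to undercount Axin selectively between the stripes.

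How much would it take? If the punctate cells were labelled two-thirds as efficiently as the stripe cells, equal abundance would give exactly my result. At half the efficiency, they would really hold 800 units against 600, reversing the conclusion. With most of their signal in puncta, losses of that size are quite plausible. Whole-cell integration can't recover unlabelled molecules, non-saturating settings only protect the detector's linearity, and non-transgenic embryos only establish background.

So I shouldn't report a relative abundance from these data. I can report 1.5-fold higher anti-GFP staining in the stripes, alongside the change in distribution, but that probably overstates their relative Axin content and could have the direction wrong. To get the figure, I'll integrate GFP's own fluorescence over whole cells, either live with a stripe marker or in lightly fixed, hand-devitellinised embryos, avoiding methanol. Imaging native GFP and far-red anti-GFP staining in the same fixed cells will test the bias directly, since a lower antibody-to-GFP ratio in puncta would reveal underlabelling. The native fluorescence ratio is the one I'll report.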